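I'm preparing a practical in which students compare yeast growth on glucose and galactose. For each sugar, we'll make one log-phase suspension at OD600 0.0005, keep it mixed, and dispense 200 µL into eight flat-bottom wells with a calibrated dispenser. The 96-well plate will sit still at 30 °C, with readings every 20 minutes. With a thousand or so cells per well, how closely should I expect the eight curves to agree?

Student pipetting would be most people's concern, but a single mixed suspension and a calibrated dispenser largely dispose of it.

What catches my attention is the combination of thin seeding, no movement and a detector that sees only some of the floor. A partial view represents the whole only if the material is evenly spread. Things that multiply in place from distant starting points form islands, and the view may include many or few of them.

Your yeast will sink and grow into just such islands. Expect visibly different curves, even though a thousand founders implies only about 3% variation in number. I can't give you the size of the spread, which has to be measured on your reader. The readings should also run low, since light slips between the microcolonies. Your students would probably blame their technique, or conclude that identical cultures grow at different speeds.

For curves that overlay, the settled cells must form a continuous lawn. Make the suspensions about twenty times denser, near OD600 0.01 by a bench spectrophotometer. Keep the full 200 µL, because smaller volumes encourage mounds, and keep the plate unshaken. Before the class, run several starting densities in both sugars, with four or more wells for each. After about a day, inspect the plate from below, and give the students the lowest density that produces smooth coverage and matching curves.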